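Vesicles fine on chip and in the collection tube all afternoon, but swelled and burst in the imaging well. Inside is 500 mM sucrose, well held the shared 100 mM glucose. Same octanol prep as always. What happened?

Almost certainly osmotic shock. With 500 mM sucrose inside and 100 mM glucose outside, you have a difference of over 400 mOsm pulling water in. A bilayer stretches only a few percent in area before it ruptures, so the vesicles burst long before they can equilibrate. Their surviving all afternoon in the tube suggests the prep is fine.

Make your own imaging solution for the next attempt:

- Match the glucose to the complete inner solution, ideally within about 20 mOsm by osmometer. Without one, start at about 550 mM (0.99 g of anhydrous glucose made up to 10 mL), since concentrated sucrose runs somewhat above its nominal osmolarity. Slightly high is safer than slightly low.
- If your inner and outer phases contain glycerol, include the same concentration in the well. It crosses the membrane more slowly than water, so sudden dilution also causes swelling. Match any buffer and salts too.
- Add about 5 to 10 µL of vesicles to 100 µL with a cut tip, cover the well against evaporation, and allow 10 to 20 minutes for settling. You will still get the sucrose and glucose contrast.

To confirm, put the same batch into three wells containing the shared glucose, the matched glucose and your chip's outer solution. Bursting only in the first settles it. If only the outer solution preserves them, image in that while you check what your glucose mix is missing. If they rupture on touching the glass in the matched wells, coat it with 1 to 2 mg/mL BSA or casein for 20 minutes, then rinse with imaging solution so that no water remains.

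If the experiment needs 100 mM glucose outside, make the vesicles with about 100 mM sucrose and rebalance the outer phase, accepting slower settling and weaker contrast. Whatever is left in the collection tube is probably still usable with the stronger glucose.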